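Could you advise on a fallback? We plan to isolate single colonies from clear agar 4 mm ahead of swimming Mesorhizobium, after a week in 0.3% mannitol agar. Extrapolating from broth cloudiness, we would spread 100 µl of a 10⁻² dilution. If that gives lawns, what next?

You chose that dilution with a yardstick from another setting, and those hide any difference between settings. Egg-allergen tests corrected with concentrated references similarly understate traces, though nobody knows why.

Here broth supplies the yardstick, so I'd suspect too many genuine cells before rejecting the samples as contaminated. Clear agar around swimming Bradyrhizobium holds about 10⁷ CFU/ml at that distance, a hundred times the extrapolation, and 10⁸ between colonies. Haze and advance swimmers are the likely reasons.

Your organism may differ, so bracket widely. Vortex 100 µl of fresh sample in 900 µl of diluent, shake for ten minutes, and vortex again. Spread total dilutions through 10⁻⁶, alongside agar from an uninoculated plate. If density is the trouble, the blank should stay bare and higher dilutions should give separate colonies.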